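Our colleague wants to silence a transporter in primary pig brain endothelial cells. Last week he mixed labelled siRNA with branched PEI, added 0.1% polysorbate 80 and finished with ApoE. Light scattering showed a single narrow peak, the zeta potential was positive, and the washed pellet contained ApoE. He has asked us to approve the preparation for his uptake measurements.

Make a new batch without polysorbate, giving the formed polyplexes 12.5 µg/mL ApoE for an hour at room temperature. The precoat suits solid nanoparticles but can stop polyplexes from entering cells, despite normal physical readings and improved protein binding. His checks therefore cannot justify approval. Since the effect is unconfirmed in pig endothelium, he should compare both batches with uncoated polyplexes and free siRNA, measuring trypan-quenched uptake and transporter knockdown. Direct coating will probably help PEI only slightly. If he needs more, a hydrophobic polymer is the better prospect.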